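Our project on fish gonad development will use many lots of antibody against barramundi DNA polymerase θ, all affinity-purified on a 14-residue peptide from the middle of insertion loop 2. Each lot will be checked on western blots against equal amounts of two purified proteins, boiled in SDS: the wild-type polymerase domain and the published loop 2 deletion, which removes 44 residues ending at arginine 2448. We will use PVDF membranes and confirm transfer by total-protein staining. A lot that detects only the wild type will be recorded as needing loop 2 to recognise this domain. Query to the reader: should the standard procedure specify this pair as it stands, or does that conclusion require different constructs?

The first comparison is between the peptide and the deletion. The deletion removes residues 2405 to 2448, about three times the length of the peptide. A centrally placed 14-residue sequence would have roughly 15 deleted residues on either side, so the boundaries could be considerably off centre without sparing any of it. Affinity purification restricts each lot largely to antibodies binding that sequence.

Next comes the amount of target. At about 110 Da per residue, the deletion removes nearly 5 kDa from a domain of roughly 90 kDa. Equal masses therefore differ in molecule number by about 5%, in favour of the deletion protein, which cannot explain a missing band. Proteins so close in size should transfer and bind to PVDF similarly, and the total-protein stain would expose a failed transfer or a badly degraded stock.

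A large deletion could disturb folding elsewhere and destroy a distant conformational epitope. That would matter in a native binding assay, but both proteins here are boiled in SDS, and the antibodies were selected on a short peptide. Limited refolding on the membrane is a much less plausible explanation for lost binding than removal of that very sequence. The new junction could create an epitope, but this would add signal to the deletion lane and could not produce a wild-type-only result.

Finally, the recorded claim is no broader than the comparison. It says that recognition of this domain needs loop 2, without assigning individual contact residues or asserting specificity in gonad tissue. Smaller deletions or point substitutions would refine the epitope map without changing that conclusion.

The standard procedure should specify the pair as it stands. With equal loading and confirmed transfer, a lot that detects only the wild type can be recorded with high confidence as needing loop 2 to recognise this domain on western blots. No different constructs are required.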